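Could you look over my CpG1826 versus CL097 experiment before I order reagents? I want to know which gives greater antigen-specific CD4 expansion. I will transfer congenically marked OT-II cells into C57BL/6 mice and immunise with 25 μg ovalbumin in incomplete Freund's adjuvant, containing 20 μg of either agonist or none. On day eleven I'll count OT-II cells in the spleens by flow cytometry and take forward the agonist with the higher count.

Your design will answer that question as it stands. These agonists mislead when they are left in co-cultures of GM-CSF bone marrow dendritic cells and OT-II cells, where they suppress proliferation and parallel wells with L-NMMA and indomethacin are worth having. Your T cells will be responding inside mice. There CpG boosts expansion, and your regimen separates the two compounds without any inhibitor.

I would run it this way.

1. Give every recipient the same number of OT-II cells from one pooled preparation.
2. Randomise age- and sex-matched animals among your three groups, spreading treatments across cages.
3. Prepare all emulsions alike, at the doses you propose.
4. Keep the day-eleven harvest. Lymph node proliferation on day four does not distinguish these agonists.
5. Multiply each spleen's live cell total by the fraction of live cells that are donor OT-II cells, and compare groups with the mouse as the unit.

Expect CL097 to be the weaker, and state the regimen when you report, since others may change the order. Go ahead and advance the agonist with the higher splenic count.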